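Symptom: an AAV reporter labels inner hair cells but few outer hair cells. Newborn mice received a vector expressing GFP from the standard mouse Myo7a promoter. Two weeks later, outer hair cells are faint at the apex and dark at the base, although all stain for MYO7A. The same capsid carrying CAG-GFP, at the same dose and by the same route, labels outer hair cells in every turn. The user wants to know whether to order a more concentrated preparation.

Change the promoter before raising the dose. The CAG control shows that the capsid reaches these cells. The Myo7a fragment follows the canonical isoform, which contributes little or nothing in basal outer hair cells. They still stain because the antibody also detects other isoforms, probably including one from a downstream start. Viral versions of this promoter express inconsistently in outer hair cells, so extra copies are an unreliable remedy.

1. Decide which turns must express, and by what age.
2. Check which transcript each replacement fragment represents, and examine its own reporter data.
3. Use CAG if expression in other cell types is acceptable. For more restricted expression, package CAG, a loxP-flanked stop, the coding sequence and polyA, and inject mice carrying an early driver such as Gfi1-Cre. Pou4f3 or Myo15 elements are candidates for direct expression, if their size and onset suit.
4. Pilot the new vector, since none of these is assured. At the experimental age, image each turn identically. Report the positive fraction and GFP divided by MYO6 intensity, keeping inner and outer hair cells separate.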